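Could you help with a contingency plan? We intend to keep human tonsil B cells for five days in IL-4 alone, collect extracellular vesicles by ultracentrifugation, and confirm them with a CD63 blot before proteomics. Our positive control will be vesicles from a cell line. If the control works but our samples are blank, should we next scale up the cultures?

I'd first ask whether one protein can vouch for vesicles from different sources. A test that depends on a single feature reports variants lacking it as absent, however well its control performs. Glycan analysts meet this when an enzyme removes galactose from standard sugar chains, yet leaves it on zebrafish egg chains where it sits on another galactose.

Your cell-line vesicles are the standard chain. They can't show that tonsil vesicles carry enough CD63, so you might mistake a poor marker for a poor yield.

There is a precedent, still unexplained, in mouse splenic B cells. Their vesicles show CD9 reliably after seven days in IL-4 alone, but neither CD81 nor CD63. Strong CD81 comes with LPS, and strong CD63 with LPS plus IL-4. I'd use CD9 there, but your species and timing differ. Before scaling up, compare all three on a pooled pilot, at about 10 µg per non-reducing lane beside processed cell-free medium. Choose whichever repeatedly stands above that background.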